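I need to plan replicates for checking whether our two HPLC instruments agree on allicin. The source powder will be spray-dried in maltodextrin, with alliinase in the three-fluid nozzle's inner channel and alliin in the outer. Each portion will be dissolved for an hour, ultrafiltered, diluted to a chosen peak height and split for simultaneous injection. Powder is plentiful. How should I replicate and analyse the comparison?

A catalyst drying in the same droplet as its substrate makes me pause. Small molecules probably drift into the lingering wet core and react with whatever is active there. Alliinase fed inside loses upwards of a fifth of the allicin yield, and for maximum output I would feed it outside.

To mislead me here, though, that loss would have to differ between the things being compared. Both instruments will receive the same solution. Whatever disappears in the dryer is missing equally from both vials, and weaker powder just needs less dilution.

I'll leave the drying plan alone. I'll prepare six independent solutions at each of three levels across our working range, inject each pair together, and report the mean ratio between instruments, with its confidence interval, at each level.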